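Is a disabled tool always harmless? Fly researchers silence neurons with a protein and use its inactive form as the control. That form can itself weaken larval attraction to pheromones, possibly through indirect toxicity, so the total deficit is understated. Any control with activity of its own can conceal part of an effect.

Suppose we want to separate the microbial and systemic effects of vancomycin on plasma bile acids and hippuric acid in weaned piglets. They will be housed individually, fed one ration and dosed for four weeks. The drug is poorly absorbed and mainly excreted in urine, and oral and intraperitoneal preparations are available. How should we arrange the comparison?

Injection looks like a way to give the drug with its gut action disabled. But a baseline that retains some of that action cancels it from the result.

| Flies | Piglets |
|---|---|
| Active silencer | Oral drug |
| Inactive form | Injected drug |
| Neither protein | No drug |
| Deficit understated | Microbial effect possibly understated |

The match is one of design, not mechanism. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, probably by reaching gut bacteria. Piglets need their own check.

Run both routes with separate vehicles and an untreated group, sampling on days 7, 14 and 28. Rising taurine-conjugated primary bile acids track gut exposure more selectively than hippuric acid in rats, but may not in pigs. Accept injection as a systemic baseline only if faecal drug, community composition and secondary bile acids all support an undisturbed gut.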